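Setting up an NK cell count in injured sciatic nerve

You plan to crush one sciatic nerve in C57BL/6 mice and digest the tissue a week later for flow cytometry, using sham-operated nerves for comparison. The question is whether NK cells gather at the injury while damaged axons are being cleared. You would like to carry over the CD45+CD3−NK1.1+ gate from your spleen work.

Possible fault: That gate lets in any myeloid cell with NK1.1 signal, and injured nerve is rich in macrophages. The precedent comes from symptomatic SOD1-G93A spinal cord, where one or more panels show NK1.1-stained microglia and other myeloid cells more often than in wildtype. Reports from different labs are inconsistent, and nerve needs its own test.

Test: Add F4/80, CX3CR1, CD11b and NKp46 or CD49b, using Fc block and a viability dye. Establish each population's background with NK1.1 fluorescence-minus-one and matched isotype tubes, keeping spleen as the positive control. The key step is to backgate live, single events from your NK gate onto CD45, F4/80 and CX3CR1, for both crushed and sham nerves. Finding few myeloid events in both rules out this fault.

Action: If either group has many, start by gating them out and counting again, however dim their NK1.1 signal. A CD11b-only exclusion is unsuitable because it takes mature NK cells with it. Score the injured nerve as having gained NK cells only if the excess remains without myeloid cells and carries the second NK marker.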